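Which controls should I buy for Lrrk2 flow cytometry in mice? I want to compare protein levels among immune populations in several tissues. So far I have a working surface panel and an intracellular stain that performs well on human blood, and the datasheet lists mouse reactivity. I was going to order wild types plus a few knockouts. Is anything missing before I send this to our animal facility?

Your controls are sensible, but change the animals you measure. Get the wild-type mouse Lrrk2 BAC transgenic line, JAX 012466, in the same order as the knockouts, with a few noncarrier littermates.

Mouse reactivity means the antibody binds. It does not promise enough target to see. In culture, mouse macrophages have about fivefold less LRRK2 than human macrophages, and ordinary mouse cells may look just like knockouts, even after you switch clones. The transgene uses the gene's own promoter and lifts macrophage expression to about the human level.

Start with spleen. Stain the surface, fix, permeabilize and titrate Alexa Fluor 647 c41-2 for the clearest gap between transgenic and knockout myeloid cells. If transgenics shift and littermates do not, endogenous protein is below detection. If neither shifts, fix the stain. Thereafter, report transgenic median minus knockout median for each population and tissue, processing both genotypes together.

This rests on little published work, so let those littermates test it in your hands. Label your results as overexpression, and blot sorted cells if you need native amounts.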